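Seeing stronger receptor responses in brain sections given fresh nitric oxide donor than in those given decayed donor, a hasty reader would conclude that fresh donor enhances them all. In fact, it inhibits some. The decayed stock can simply inhibit far more, probably through products formed as it ages.

A similar trap awaits anyone measuring how well antibody-bearing bacteria capture non-infectious particles. Particles stripped of the antibody's target seem a fair blank, but can show more background sticking than intact ones, probably by way of sugar-binding proteins. Subtraction then understates capture. Each control has an activity that the test sample doesn't share equally.

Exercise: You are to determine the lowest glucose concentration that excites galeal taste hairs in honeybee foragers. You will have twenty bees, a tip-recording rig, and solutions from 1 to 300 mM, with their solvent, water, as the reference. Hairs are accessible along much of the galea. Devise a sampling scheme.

Solution: The counterpart of the decayed stock and the stripped particles is water. If it evokes spikes that glucose suppresses, the difference will undercount glucose-driven spikes, and detection may seem to start too late in the series.

There is reason to suspect this. In the bumblebee Bombus terrestris, galeal A-type hairs 4–6 from the tip fire more to water than hairs 1–3. Those spikes resist sorting from the main sugar neuron's, and solutes suppress them, so subtracting a blank or fitting an additive position term fails. Thresholds in that species should come from hairs 1–3.

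Those numbers may not transfer to honeybees. Begin by applying water at every accessible position. Follow with a lactose series, checking that lactose is itself nonstimulating, to learn whether the background falls with concentration. Select the quietest identifiable hairs before examining glucose responses, and record those same hairs in every bee.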